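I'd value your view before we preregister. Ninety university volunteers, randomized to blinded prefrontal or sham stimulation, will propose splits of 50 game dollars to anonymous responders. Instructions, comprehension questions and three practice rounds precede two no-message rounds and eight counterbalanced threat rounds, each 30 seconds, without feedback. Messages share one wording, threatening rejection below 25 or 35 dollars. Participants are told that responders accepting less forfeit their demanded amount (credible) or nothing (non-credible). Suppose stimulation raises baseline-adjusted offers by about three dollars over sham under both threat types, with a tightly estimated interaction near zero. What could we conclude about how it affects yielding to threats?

Let's start with whether the two threats would feel different, given their shared wording. Accepting 20 dollars after demanding 25 leaves a committed responder 5 dollars down, while an uncommitted one keeps 20. That is a large, explicit contrast, backed by comprehension questions and practice. Ten 30-second rounds take only five minutes, leaving little time to forget it. Most participants would have to miss the rule to erase the interaction, which seems unlikely, and higher sham offers under credible threats would confirm that they used it.

Next we compare the effect with the available room. Baseline offers of roughly 20 dollars leave about 5 before the lower demand and 15 before the higher one. The lower demand could saturate, but a three-dollar rise under both threat types argues against a general ceiling.

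Both scores also share one baseline, so a three-dollar drop in no-message offers could mimic the result. Nothing particularly predicts that, and our raw offers will show it directly.

We could conclude that stimulation increases concession to threats by about three dollars, similarly whether or not they are credible. The tight interaction argues against a sizeable credibility-specific effect. We should preregister the sham credibility contrast and baseline comparison as supporting checks.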